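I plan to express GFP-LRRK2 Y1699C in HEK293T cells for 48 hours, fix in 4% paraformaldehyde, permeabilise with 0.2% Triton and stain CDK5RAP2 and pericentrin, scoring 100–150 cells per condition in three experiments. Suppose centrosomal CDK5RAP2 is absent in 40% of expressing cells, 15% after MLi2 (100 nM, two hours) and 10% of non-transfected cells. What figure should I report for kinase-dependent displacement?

The non-transfected cells lack both the overexpressed kinase and its GFP tag, so the better comparator is the MLi2 group, which carries the same fusion protein. Could GFP itself be displacing CDK5RAP2? A tag of about 27 kDa on a 286 kDa protein might cause some crowding or aggregation, but that would be shared by treated and untreated cells. Two hours of kinase inhibition brings displacement to within five points of background, leaving little for such an effect to explain. Y1699C also raises Rab phosphorylation without any tag, so there is no need to invoke GFP as the source of the activity.

Report 25 percentage points of kinase-dependent displacement in cells expressing GFP-LRRK2 Y1699C, from 40% minus 15%. You can add that MLi2 reversed about 83% of the excess over non-transfected cells, or 25 of 30 points. Calculate the difference within each experiment and give the mean and spread for n = 3, alongside the three raw percentages.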